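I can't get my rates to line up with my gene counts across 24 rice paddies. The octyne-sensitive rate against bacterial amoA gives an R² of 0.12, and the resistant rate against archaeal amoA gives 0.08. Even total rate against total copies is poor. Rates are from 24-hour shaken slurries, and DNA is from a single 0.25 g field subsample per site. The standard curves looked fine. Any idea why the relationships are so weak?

I'd suspect the DNA sampling first. Paddy nitrifiers cluster at the oxic surface and around roots, so a single 0.25 g subsample may barely resemble the soil you slurried. Extract three subsamples from each of six contrasting sites. If variation within sites rivals that between them, homogenize 10 to 20 g per site, ideally from the batch used for rates, and extract in triplicate.

Next come extraction recovery and PCR inhibition, which good standard curves do not test. Run extracts neat and diluted tenfold, expecting a shift of about 3.3 cycles. A clearly smaller shift calls for dilution or cleanup, while a spike added before extraction reveals losses to clay.

The rates could also be low where nitrate is being denitrified. Check recovery of added nitrate in a few acetylene slurries, and use thinner slurries with more headspace if it disappears.

Before any bench work, put both measurements on a dry mass basis, plot them on log axes and try pH as a covariate. If the fit stays poor after these checks, it is probably biological. DNA counts include dormant and dead cells, standard primers miss comammox, and bacteria generally oxidize much more per cell than archaea, so summed copies predict poorly. In that case, measure amoA transcripts, including comammox, in the slurries themselves for a subset of sites.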